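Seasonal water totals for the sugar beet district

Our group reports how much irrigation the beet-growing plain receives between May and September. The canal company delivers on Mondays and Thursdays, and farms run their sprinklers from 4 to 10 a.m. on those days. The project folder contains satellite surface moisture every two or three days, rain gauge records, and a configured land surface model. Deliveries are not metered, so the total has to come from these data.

The usual approach spreads trial amounts evenly over time and keeps those that reproduce the observations. However, a modeled trickle can leave soil drier on average than equal water in pulses, probably through extra evaporation, so the fit adds water. Allowing for sampling phase alone will not fix this. Just 0.01 cm³/cm³ can shift the answer by 20% or more. Totals may run roughly a third high for twice-weekly watering, and half for daily morning watering.

1. Size the problem first, because findings differ between labs and these figures may not transfer. Compare mean overpass-time moisture under each plausible schedule at equal water. Vary the total for S = Δmoisture/Δirrigation. Divide the pulsed-minus-constant moisture difference by S to approximate the overestimate.
2. Irrigate every ensemble member on Mondays and Thursdays from 4 to 10 a.m. This matters most, since it removes the mismatch. Where delivery times are doubtful, rerun the alternatives and report the spread.
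3. Compare model and satellite over similar rainfed land, because offsets masquerade as irrigation. Never rescale to an unirrigated model's climatology, as that removes what we are measuring.
4. Sample about 100 amounts per window. Avoid a prior reaching far higher above the likely amount than below it, since noise then biases totals upward, particularly in wet months.
5. Try windows of 16–24 days. Under about 10 days, the fit mostly reflects starting moisture.
6. Score members with exp(−Σ(observed − simulated)²/(2σ²)) over the window, where σ is the observation error standard deviation, so closer fits count more. Normalize these weights and subtract gauge rainfall from the weighted mean water input. Resample states to start the next window realistically.
7. Recover synthetic irrigation using both right and wrong schedules, and settle the window length accordingly. Record seasonal bias, because badly inflated totals can still correlate excellently week by week.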